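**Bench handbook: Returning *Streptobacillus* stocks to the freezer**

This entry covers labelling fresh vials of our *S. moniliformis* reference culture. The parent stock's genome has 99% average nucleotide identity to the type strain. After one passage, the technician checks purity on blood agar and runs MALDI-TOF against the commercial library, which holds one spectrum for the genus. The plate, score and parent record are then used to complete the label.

1. Label a pure subculture matching at 2.0 or above as *S. moniliformis*. Its parent's genome already exceeds the 95–96% species boundary.
2. Skip further sequencing. Sparse libraries can give an unknown sister species a passing score, but this culture's species was established independently, and the spectrum only checks for a gross mix-up.
3. Copy the parent's identifier onto the record to keep that evidence traceable. Reports on library performance are mixed, so check yours against the nearest relatives before extending this routine to unknown isolates.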